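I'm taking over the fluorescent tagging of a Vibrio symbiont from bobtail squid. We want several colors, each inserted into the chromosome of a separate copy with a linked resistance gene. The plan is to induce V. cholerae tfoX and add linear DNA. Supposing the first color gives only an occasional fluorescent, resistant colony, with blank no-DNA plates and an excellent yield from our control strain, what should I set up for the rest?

Each tagged colony comes from a cell that switched on DNA uptake, and that takes QstR as well as TfoX. My plasmid provides only one of them. Sparse colonies could therefore reflect limiting QstR, and simply repeating the reaction would never tell me.

I do have real transformants in this scenario, so co-expression is worth trying. I wouldn't expect it to revive a strain that gave nothing. It can be worth two orders of magnitude, but I have to measure whether this symbiont responds.

I'll run the present plasmid against pCS32, which carries both tfoX and qstR, in independent cultures at 30°C with 100 μM IPTG. Each reaction gets 300 ng of the same tagging fragment in 28 g/liter Instant Ocean, and I'll retain both controls. I'll compare resistant colonies per viable cell so that growth differences don't mislead me.

If both frequencies remain low, I'll check quorum signaling with a PluxCDABE-gfp reporter. If pCS32 wins by a wide margin, I'll use it for all the other colors.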